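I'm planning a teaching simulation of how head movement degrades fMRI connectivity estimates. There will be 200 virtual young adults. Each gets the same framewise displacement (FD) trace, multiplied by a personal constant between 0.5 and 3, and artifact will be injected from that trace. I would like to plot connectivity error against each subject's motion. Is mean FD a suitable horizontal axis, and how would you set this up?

Yes, use mean FD. With real young adults it would be an incomplete description, because magnitude makes up only around half the variance across FD features. Real people also differ in how spiky, rapid and persistent their movement is, which is why a real group comparison deserves a check on several principal components of those features.

Your subjects differ by one multiplier. If the template is f(t), a subject's trace is c × f(t), and its mean is c times the template's mean. Knowing mean FD therefore gives you c, and with it the entire trace. The median, standard deviation and maximum all scale with c. Skewness, fractions of variance in frequency bands and Hurst estimates are the same for everyone. A component analysis could uncover no further information about who moved how.

Generate the clean signals, inject the artifact, and calculate each subject's error as estimated connectivity minus its clean value. State in the caption that only motion amplitude varies. Then plot error against mean FD and draw a smooth curve through the points.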